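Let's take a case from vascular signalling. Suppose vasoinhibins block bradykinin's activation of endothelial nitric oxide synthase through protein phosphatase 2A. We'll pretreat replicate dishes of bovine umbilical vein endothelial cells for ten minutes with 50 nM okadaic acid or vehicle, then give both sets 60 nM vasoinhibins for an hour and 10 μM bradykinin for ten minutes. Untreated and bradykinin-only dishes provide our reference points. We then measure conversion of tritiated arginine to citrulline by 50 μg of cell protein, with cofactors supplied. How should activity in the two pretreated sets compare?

Let's follow the enzyme. Okadaic acid enters the cell and binds PP2A tightly, largely sparing PP1 at this dose. Vasoinhibins then spend an hour signalling to an inhibited phosphatase, so when bradykinin drives activating phosphorylation at Ser1179, the phosphate stays on. In vehicle dishes, stimulated PP2A removes it. Eighty minutes at 50 nM should leave the cells responsive.

Could okadaic acid raise activity by itself? It could somewhat, but to mimic a full rescue, basal phosphorylation would have to rival bradykinin stimulation, which seems unlikely at this modest dose. Either effect also pushes our comparison in the same direction. Dishes given okadaic acid without vasoinhibins, with and without bradykinin, would separate them.

Does the enzyme remember its treatment after lysis? The calcium signal is lost and we supply cofactors, but phosphorylation is covalent and increases turnover, so it carries through cold harvesting with phosphatase inhibitors.

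We should therefore see more citrulline in the okadaic acid set, at around the bradykinin-only level, while the vehicle set given vasoinhibins stays near the untreated level.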